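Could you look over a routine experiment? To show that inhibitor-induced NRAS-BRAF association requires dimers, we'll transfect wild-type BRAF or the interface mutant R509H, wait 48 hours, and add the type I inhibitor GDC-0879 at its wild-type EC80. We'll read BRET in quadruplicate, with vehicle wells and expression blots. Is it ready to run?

Your inference assumes that the mutant lacks only what you meant to take away. But one piece of a molecule often serves several purposes, and damaging it can inflate the apparent importance of any one. Geneticists face this when deleting noncoding DNA also removes transcription stop signals. The runaway transcripts possibly disturb neighbouring genes, making the deleted stretch look like their regulator.

In BRAF, altering the interface also affects the drug pocket, probably through conformational coupling. R509H weakens type I binding roughly four- to sevenfold while leaving type II binding intact. A dose chosen on wild type could therefore underfill the mutant, and you would mistake that for a need for dimers.

Before transfecting, measure GDC-0879 binding to both purified kinase domains, and do likewise for any compound you add. Replace the single dose with a series long enough to cover the shift, and run a dimerization BRET alongside it. If binding falls, report a lost response as confounded. It supports dependence only with binding preserved and dimers eliminated.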